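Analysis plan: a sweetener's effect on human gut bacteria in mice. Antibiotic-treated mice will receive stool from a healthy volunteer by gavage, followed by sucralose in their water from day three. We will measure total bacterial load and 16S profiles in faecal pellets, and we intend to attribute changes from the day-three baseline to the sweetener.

A baseline that is still shifting would confound the sweetener's effect. In Jackson females gavaged with Taconic mouse microbiota, load recovers within a day, but donor-like stool takes about a week. Co-housing takes one day but requires mouse donors. Between some colonies, gavage fails altogether in one direction.

That timing isn't established for human material. We will therefore follow a few recipients for four weeks, comparing donor-specific and native variants with the volunteer's stool and untreated mice. Sucralose will start at least a week after gavage, once composition is verified.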